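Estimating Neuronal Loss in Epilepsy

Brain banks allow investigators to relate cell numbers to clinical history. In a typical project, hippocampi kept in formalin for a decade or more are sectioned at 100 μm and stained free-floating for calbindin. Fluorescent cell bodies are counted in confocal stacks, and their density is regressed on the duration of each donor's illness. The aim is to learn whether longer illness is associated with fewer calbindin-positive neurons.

Such counts require labeling at every depth, yet a single 72-hour incubation may miss interior cells and mimic neuronal loss. Renewing the antibody often corrects this, with neither retrieval nor clearing. Sections first receive 18–24 hours of ultraviolet illumination to suppress autofluorescence. Once permeabilized and blocked, they pass through three freshly prepared primary solutions (1:200–1:250, 72 hours each, 4 °C), washes, and two secondary solutions (two hours each). Because validation at this thickness is sparse, counting should begin only after the middle of each stack proves as well labeled as its faces.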